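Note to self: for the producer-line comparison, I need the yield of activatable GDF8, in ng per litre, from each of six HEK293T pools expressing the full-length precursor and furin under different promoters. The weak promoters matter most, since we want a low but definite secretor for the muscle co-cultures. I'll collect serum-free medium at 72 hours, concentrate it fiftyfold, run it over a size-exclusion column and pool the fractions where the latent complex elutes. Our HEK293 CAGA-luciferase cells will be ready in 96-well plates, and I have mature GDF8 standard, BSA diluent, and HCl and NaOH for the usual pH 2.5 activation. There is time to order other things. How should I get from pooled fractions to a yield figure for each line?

The pooled fractions should contain latent GDF8, so the natural route is to acidify, neutralize, apply dilutions to the CAGA cells and interpolate against mature standard. Acid will release the growth factor, BSA will limit adsorption, and the added salt can be matched in the standards. Column losses should affect the six pools roughly alike, provided I call the result recovered yield.

If those figures nevertheless picked a low secretor that did nothing in co-culture, the likeliest explanation would be that the luciferase was reporting another ligand. CAGA responds to Smad2/3 signalling, including that from TGF-beta and activins. HEK293T cells can secrete their own latent TGF-beta1, which would be concentrated fiftyfold and activated by the same acid step.

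Would the column remove it? Free activin should mostly elute later, but small latent TGF-beta is about 100 kDa, too near the latent GDF8 complex to count on separation. An unacidified aliquot would not expose it either, since both ligands are latent. Its contribution may be trivial for strong promoters, but it could be much of the signal for weak ones, exactly where low must be distinguished from zero.

Subtracting parental medium would assume that every selected, furin-expressing pool makes the same background. A GDF8 immunoassay could count material that cannot be activated. Blocking GDF8 within each sample ties the activity to the right protein, and there is time to order an antibody.

I would activate each pool at pH 2.5, neutralize, and assay serial dilutions with either a GDF8-neutralizing antibody that spares TGF-beta and activin or an isotype control. Convert both readings to concentrations on the matrix-matched standard curve, then subtract the blocked value. Multiply by the assay and activation dilutions and the pooled fraction volume, and divide by the litres of starting medium. As the one check, confirm that the antibody dose abolishes the response to standard at the highest concentration being read. Call a line a definite secretor only when its blockable activity clearly exceeds replicate scatter. I am confident in this approach, although the size of the TGF-beta background remains unknown until measured.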